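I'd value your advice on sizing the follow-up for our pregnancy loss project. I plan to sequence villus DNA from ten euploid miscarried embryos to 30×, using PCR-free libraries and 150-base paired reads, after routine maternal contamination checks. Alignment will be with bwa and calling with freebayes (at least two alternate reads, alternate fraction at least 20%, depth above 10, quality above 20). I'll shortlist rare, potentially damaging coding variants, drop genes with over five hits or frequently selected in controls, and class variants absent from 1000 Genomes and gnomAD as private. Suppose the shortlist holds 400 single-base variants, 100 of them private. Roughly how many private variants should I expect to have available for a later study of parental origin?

At 30×, a true heterozygous base is usually seen in about 15 reads, while random sequencing errors occur at well under 1% per good-quality base and are spread among three possible wrong letters. PCR-free libraries avoid early copying errors being amplified into convincing alleles, and 150-base pairs map well across most coding sequence. Single-base coding variants are therefore among the most reliable calls you can make.

I do wonder whether the private class could be mostly errors, since a random miscall would tend to be absent from the databases, and two alternate reads sounds permissive. But your filters act together. At typical depth, the 20% requirement means about six reads agreeing on the same change, and even at your minimum depth it means three, with the quality threshold still to pass. Random errors seldom manage that. Mismapping can, but it tends to recur across samples, so dropping genes with many hits or frequent selection in controls should remove much of it.

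Is the count itself suspicious? One hundred across ten embryos is ten each. A person ordinarily carries very roughly a few dozen coding variants absent from the large databases, depending on ancestry and database version, so ten surviving a damage filter needs no excess of errors to explain it. Most will be inherited family variants, since only about one or two new coding mutations arise per embryo, and that suits a study of parental origin.

So I would plan on roughly 100 private variants, about ten per embryo, expecting the large majority to be real. Size the assays for all 100 in the relevant embryo and both parents. Allowing for a few weak calls or failed assays, something like 90 usable variants is a reasonable rough working figure.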